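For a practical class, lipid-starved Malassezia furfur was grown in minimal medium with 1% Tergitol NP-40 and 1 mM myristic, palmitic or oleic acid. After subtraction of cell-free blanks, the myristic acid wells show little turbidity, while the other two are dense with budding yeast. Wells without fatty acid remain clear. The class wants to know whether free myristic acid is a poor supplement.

Measured turbidity combines supplement scatter, inoculum and new growth. Blanks remove the scatter, so growth due to an acid equals its corrected OD minus the corrected no-acid OD.

That difference misleads when starved Malassezia receives acids in Brij-58, where even usable ones give nothing. Here the carrier is Tergitol, and two acids plainly support growth in it. The ordinary subtraction therefore applies. Calculate it for each acid and conclude that free myristic acid is a poor supplement under these conditions. This conclusion does not extend to myristate supplied in other forms.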